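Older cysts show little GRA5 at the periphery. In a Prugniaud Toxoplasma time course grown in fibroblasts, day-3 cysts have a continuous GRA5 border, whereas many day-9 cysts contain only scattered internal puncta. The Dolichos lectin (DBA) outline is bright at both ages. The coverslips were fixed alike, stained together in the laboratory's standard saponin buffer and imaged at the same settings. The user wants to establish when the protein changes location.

The likely cause is extraction during staining. Mature cysts can lose peripheral GRA5 in as little as 0.01% saponin when it remains in the buffers, so processing all ages together does not make them comparable.

To check, fix three fresh coverslips per age in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine.

1. Expose one to 0.01% saponin for just 10 minutes, then wash, block and stain entirely without detergent. Judge GRA5 location here.
2. Block another with 0.01% saponin for 30 minutes at room temperature and retain it during staining. This supplies the day-2 and day-3 wall staining that the short exposure misses.
3. Handle the last like the second, substituting 0.2% Triton X-100. It shows what extraction looks like and reveals day-1 walls.

Select cysts by transmitted light and a bradyzoite marker, then compare the fraction with a GRA5 border. A border present after brief exposure but absent after continuous exposure argues against relocation. Proteins differ, and GRA7 tolerates continuous saponin, so test each target at both age extremes.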